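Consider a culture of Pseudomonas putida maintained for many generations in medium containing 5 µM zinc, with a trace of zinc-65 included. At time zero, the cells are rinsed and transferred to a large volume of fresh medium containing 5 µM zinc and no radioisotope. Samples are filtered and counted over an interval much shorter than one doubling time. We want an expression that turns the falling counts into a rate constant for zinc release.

Let Q be the exportable zinc per cell, C the label in that pool, and J the total export flux. If the pool is well mixed, a fraction C/Q of the departing zinc is labeled. The large fresh volume makes recapture negligible, so dC/dt = −(J/Q) × C.

A single exponential follows if J/Q stays constant. That can fail when a chase raises external zinc toward the inhibitory concentration. Zinc then accumulates, enlarging Q and possibly reducing J through inhibition, so a stronger chase can slow label loss.

Here, however, the cells move from 5 µM zinc to 5 µM zinc. They receive no added dose, and only the labeling changes. Q and J therefore keep their steady values, and the ordinary treatment applies.

Integrating gives C(t) = C0 × exp(−kt), with k = J/Q. Fit this to the counts and confirm that C0 agrees with the measured starting load. Report k, the half-time ln(2)/k, and the initial tracer efflux k × C0. No search for a gentler chase is needed.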